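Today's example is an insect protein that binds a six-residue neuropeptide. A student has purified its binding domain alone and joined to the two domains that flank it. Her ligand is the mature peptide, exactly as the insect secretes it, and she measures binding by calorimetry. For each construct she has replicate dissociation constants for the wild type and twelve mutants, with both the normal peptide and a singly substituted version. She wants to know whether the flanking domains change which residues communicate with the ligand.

Now, when should six residues worry you? They should when they have been cut from a larger partner and given a dye. Coupling belongs to the entire complex, so distant couplings seen with such a fragment can fade once native residues are restored, even at similar affinity. You would then need a longer peptide before crediting anything to the flanking domains.

But look at what she put in the syringe. It is the whole natural ligand, and it carries no label. There is nothing to restore, so she can go straight to the usual comparison.

For each mutant, she calculates RT ln[(Kp × Kl)/(Kw × Kpl)]. Those are the dissociation constants with the protein mutated, the ligand mutated, neither mutated and both mutated. She states that a negative value means the two changes weaken binding more than additively. Then she subtracts the lone domain's coupling from the three-domain value and propagates her replicate errors. Wherever the difference clearly exceeds its uncertainty, she reports that the flanking domains alter that residue's coupling to the substituted position.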